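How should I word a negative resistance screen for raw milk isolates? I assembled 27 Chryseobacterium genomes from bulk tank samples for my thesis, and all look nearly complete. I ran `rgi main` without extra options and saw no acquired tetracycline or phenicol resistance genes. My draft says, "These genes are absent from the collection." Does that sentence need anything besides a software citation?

It needs another analysis first. By default, RGI shows only Perfect and Strict hits. Strict depends on a bitscore threshold set for each gene, and some thresholds leave so little room that a handful of substitutions sends an intact gene into the unreported Loose category. If your isolates share one such variant, every carrier vanishes, however complete the genomes are. Nobody can tell from your current output whether that happened.

Repeat the run with `--include_loose`. Expect many irrelevant matches, perhaps a hundred or so per genome. For protein homolog models, filter every category to at least 80% identity and 80–120% of reference length, and confirm that most of the reference aligns. These are untested starting values, so look for a gap in your sorted identities and inspect anything with `Best_Hit_Bitscore` just under `Pass_Bitscore`. Don't rely on `--include_nudge` alone, because it ignores length.

Next, put all 27 assemblies through ResFinder, allowing imperfect matches. Accept intact genes that both programs support, and align disputed ones yourself. If nothing survives, write "not detected" and give your versions and thresholds.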